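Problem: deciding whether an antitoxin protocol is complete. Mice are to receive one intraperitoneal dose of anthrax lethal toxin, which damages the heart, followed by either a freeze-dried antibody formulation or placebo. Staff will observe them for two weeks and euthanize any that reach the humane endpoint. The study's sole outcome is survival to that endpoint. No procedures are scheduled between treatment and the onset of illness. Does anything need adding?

Cardiac injury markers can rise and fall before a toxin-treated mouse looks ill. In some mice, serum troponin I is high from about 6–10 h until about 36 h, but can be normal when signs appear at 55–60 h, despite heart damage. Laboratories disagree about that fall. Anyone using serum to judge heart injury should therefore bleed at about 24 and 48 h, add 6–8 h if possible, and confirm the timing in a pilot. Routine histology is no dependable substitute.

That difficulty arises when a conclusion rests on a blood value or a tissue section. Here the only outcome is survival, and the hour at which troponin peaks has no bearing on how survival is recorded. Early bleeds would add handling or animals without helping to answer the question.

Randomize the mice, keep observers blind to treatment, and apply the same humane criteria to both arms. Record the time each animal reaches the endpoint, and compare the Kaplan–Meier curves with a log-rank test. Run the protocol as written.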